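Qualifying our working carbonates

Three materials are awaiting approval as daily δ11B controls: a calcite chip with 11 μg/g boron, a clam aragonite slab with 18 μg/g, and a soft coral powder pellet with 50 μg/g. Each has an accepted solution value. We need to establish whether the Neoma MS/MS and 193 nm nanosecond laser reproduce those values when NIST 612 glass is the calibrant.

1. Fit a cleaned skimmer cone, because deposits distort results.
2. Find a spot giving roughly 40 mV of 11B (10^11 Ω) on the calcite, our weakest material. Begin within 50–80 μm at 4.5 J/cm² and 12 Hz.
3. Lock those settings and the ablation mode for all carbonates and the glass, allowing at most 10 μm difference. This step matters most. Enlarging only the calcite spot gains signal but drives δ11B up, contrary to the decrease familiar from older instruments and plasma-loading models.
4. Do not reduce the pellet's spot to offset its faster ablation. Equal diameters perform best even when about twice as much material comes off.
5. Holding the glass constant, run pellet triplicates at smaller, equal and larger diameters. Subtract the equal-diameter mean and plot against (d/d_standard)². Expect an upturn above one, but verify it, because supporting data are few. The slope may not transfer to other materials.
6. Approve the controls only if matched results agree with accepted values within combined uncertainty and offsets track neither signal nor B/Ca, since repeatable values can still be wrong.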